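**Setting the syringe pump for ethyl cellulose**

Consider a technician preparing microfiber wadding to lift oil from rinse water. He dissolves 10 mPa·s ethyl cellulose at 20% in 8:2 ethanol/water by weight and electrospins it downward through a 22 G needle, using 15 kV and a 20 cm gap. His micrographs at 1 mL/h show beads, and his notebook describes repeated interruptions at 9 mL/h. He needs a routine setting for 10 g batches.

Three broad regimes govern this solution. Slow feeds give solid, beaded fibers and tend to clog. Intermediate feeds, about 10–60 mL/h, often jet unsteadily. At 100–150 mL/h, the cone sits inside the needle and jetting becomes continuous, depositing porous, bead-free fibers more uniform than the slow-spun ones. An operator who stops at the first deterioration, fearing wet deposits, forfeits about a hundredfold in output.

To find the upper regime, work in a fume hood near 25 °C and 40% humidity, with a grounded collector and a pump able to sustain the pressure. Test all of 1, 10, 30, 60, 100, and 150 mL/h. Vacuum-dry and weigh ten minutes' product from each, then inspect it by electron microscopy. The routine setting is the fastest that consistently produces a steady jet and distinct fibers free of beads. A batch may then take about half an hour.

The product is fairly weak, with fibers roughly 6 μm across. These boundaries derive from one formulation and apparatus, so rescreen whenever either changes.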